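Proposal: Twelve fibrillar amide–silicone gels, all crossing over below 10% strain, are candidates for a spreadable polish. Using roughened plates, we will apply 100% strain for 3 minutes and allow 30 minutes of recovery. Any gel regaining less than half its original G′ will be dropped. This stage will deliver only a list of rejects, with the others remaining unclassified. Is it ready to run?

Review: Wall slip could condemn a good gel unfairly, but the roughened plates guard against that. I also note that the test is milder than the application, which tends to exaggerate recovery because less needs repairing. Such gels can flow and heal at 100% yet barely recover from 700%, probably because only severe strain breaks up most of the fibres.

That may well happen among these twelve, but it misleads only if a good score is taken as evidence of suitability. You draw conclusions solely from bad scores. A gel that cannot recover from mild yielding has already failed, and an optimistic test gives no reason to reprieve it.

Proceed as written. Keep the timings and linear probe strain the same for all twelve, and list those falling below half, with the test conditions.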